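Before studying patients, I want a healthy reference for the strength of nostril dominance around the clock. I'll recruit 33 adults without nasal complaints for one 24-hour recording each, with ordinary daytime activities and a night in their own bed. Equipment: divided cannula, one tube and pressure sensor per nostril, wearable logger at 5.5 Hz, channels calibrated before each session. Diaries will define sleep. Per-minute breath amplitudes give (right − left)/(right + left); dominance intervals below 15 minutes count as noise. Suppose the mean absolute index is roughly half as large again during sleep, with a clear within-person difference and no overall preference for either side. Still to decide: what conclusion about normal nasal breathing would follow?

My first worry is that rolling over could pinch one tube and mimic complete dominance. If the waking index were, say, 0.30, reaching 0.45 this way would require blockage for about a fifth of the night, averaged across participants. The 15-minute rule would not remove sustained blockage, but that much seems unlikely with a secured cannula. I would check for channels that abruptly go flat and confirm that the difference survives excluding them.

I also notice that sleep coincides with lying down. Recumbency increases nasal congestion, and lying on one side congests the lower nostril, which could explain much of the increase. That is real nasal airflow, however, and belongs in a reference for ordinary life. It only limits what I can say about the cause.

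I would conclude that healthy adults breathe more asymmetrically during a normal night's sleep than while awake, by about 50% on this index, with neither nostril favoured across the group. Patients should therefore be compared with separate sleeping and waking references, using the same equipment, since pressure amplitude is not proportional to flow. Attributing the increase to sleep itself would require posture recording and a comparison with lying awake.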